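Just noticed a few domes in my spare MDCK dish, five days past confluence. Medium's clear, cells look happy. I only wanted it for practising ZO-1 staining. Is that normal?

Yes, that's normal. Confluent MDCK cells pump ions and water underneath themselves, and their tight junctions trap the fluid, so the dish should be great for ZO-1 practice.

1. Rinse gently with PBS containing calcium and magnesium.
2. Fix in 4% paraformaldehyde for 10 to 15 minutes.
3. Permeabilise in 0.2% Triton X-100 for 10 minutes, then block in 3% BSA for 30.
4. Apply primary and secondary antibodies for an hour each, washing after both.

Pipette against the wall, as domes tear easily. Look for the chicken wire pattern in the flat areas, since any surviving domes will sit in a different focal plane.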